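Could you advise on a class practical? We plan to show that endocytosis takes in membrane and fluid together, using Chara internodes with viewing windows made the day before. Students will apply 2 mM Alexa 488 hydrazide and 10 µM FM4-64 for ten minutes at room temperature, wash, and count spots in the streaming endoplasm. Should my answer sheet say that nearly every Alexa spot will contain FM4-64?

Your demonstration assumes that what is in the bath is also at the site of labelling, although a layer separates them. Wherever a stain is kept from its target, the target looks missing. Immunologists meet this in cultured T cells, where the receptor TIM-3 seems to dwindle as its total rises, because much of it sits inside, beyond antibodies applied to intact cells.

Your intervening layer is the wall, which probably delays the two dyes unequally. Vesicles keep forming meanwhile, and some receive only one colour. Expect around four in ten Alexa spots to lack FM4-64. Your students could reasonably conclude that fluid and membrane travel separately.

A short warm pulse can mimic sorting, so let both dyes soak through while cold holds endocytosis still. Before class, chill the cells for ten minutes, then load both dyes together for 45 minutes on ice. Wash for ten minutes in ice-cold medium, and have students count after about 40 minutes at room temperature. With that schedule, your sheet can say "roughly nine in ten".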